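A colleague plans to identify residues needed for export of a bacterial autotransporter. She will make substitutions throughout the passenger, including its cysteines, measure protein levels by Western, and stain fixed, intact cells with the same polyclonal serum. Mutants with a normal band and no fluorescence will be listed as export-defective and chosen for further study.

Add a proteinase K test before any mutant goes on that list. Incubate intact mutant and parental cells (10^9 cells/mL in PBS, 37°C) with and without 20 µg/mL enzyme. Mix with an equal volume of SDS sample buffer, heat immediately for 15 minutes at 100°C, and blot. Use conditions that digest the parental passenger but spare a protease-sensitive periplasmic protein in both strains.

The current plan assumes that an exported passenger always stains. *Shigella flexneri* IcsA breaks that rule: with serine replacing either paired cysteine, it is exported and blots normally, but is invisible on fixed cells to at least one polyclonal. Her protein may or may not behave similarly, and her two readouts could not tell.

For confirmation, she should stain unpermeabilized cells for a triple FLAG placed near the passenger's C terminus or, if the passenger is normally shed, blot filtered, precipitated medium.

Mutants with parental digestion and either confirmation count as exported. She should list only those that resist digestion until permeabilized and show export by neither confirming method.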